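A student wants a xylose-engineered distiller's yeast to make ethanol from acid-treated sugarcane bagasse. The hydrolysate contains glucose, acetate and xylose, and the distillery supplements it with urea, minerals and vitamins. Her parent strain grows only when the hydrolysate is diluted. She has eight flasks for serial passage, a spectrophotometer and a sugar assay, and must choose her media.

1. What is the usual choice, and why can it fail? People evolve everything in distillery medium, where growth may end before xylose use begins, selecting tolerance alone.

2. What should she do instead? She should supply most flasks with 10 g/L yeast extract, restart at OD600 0.1 at most, and grow them to high density through xylose depletion.

3. Will that ability persist without extract? It may in some isolates, but evidence is slim and comes from sulfite liquor. She should check isolates in concentrated distillery medium, keeping those with the least remaining xylose and most biomass.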